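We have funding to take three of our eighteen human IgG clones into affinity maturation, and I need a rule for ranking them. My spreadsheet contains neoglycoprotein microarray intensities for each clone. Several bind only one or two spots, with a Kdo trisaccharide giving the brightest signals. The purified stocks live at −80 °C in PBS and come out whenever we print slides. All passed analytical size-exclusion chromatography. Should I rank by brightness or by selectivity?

Either ranking could reward storage damage. Freezing IgG without a stabilizer can create bright, narrow binding that size-exclusion chromatography does not flag, so you could spend your budget improving an artifact. First inspect the Kdo trisaccharide and dinitrophenylated bovine serum albumin (BSA) spots, both of which attract freeze-damaged antibody. Set aside clones that bind only these. Express promising candidates afresh, add 0.2 M trehalose or 1% BSA before any freezing, and profile them beside unfrozen portions and an identically handled anti-protein control. Rank only the signals that persist and are absent from that control.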